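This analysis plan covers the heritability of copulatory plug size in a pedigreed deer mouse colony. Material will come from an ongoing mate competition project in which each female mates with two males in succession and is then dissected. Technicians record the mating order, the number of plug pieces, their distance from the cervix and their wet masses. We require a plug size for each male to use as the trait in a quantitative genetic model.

The trait will be plug mass from a separate mating with an unmated female, staged after the male has rested for seven days or more. Seminal vesicle mass will serve as a proxy only if it predicts these masses in our deer mice.

We will not derive the trait by allotting front and rear pieces to successive males. In bank voles, the front piece can combine both ejaculates, so that the rear piece represents just part of the later male's output. Here, such an error would make one animal's recorded trait depend on his rival's secretions. The vole evidence is limited and supplies neither a correction factor nor a mixing rate for deer mice. Isotope labelling of one male per pair would let us check our own species.

For double matings, we will archive piece positions, masses and totals. Wherever mixing is known or suspected, both individual masses will be coded as missing, and the number excluded will be reported. These records will remain available for retention analyses, flagged as unconfirmed when based on appearance.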